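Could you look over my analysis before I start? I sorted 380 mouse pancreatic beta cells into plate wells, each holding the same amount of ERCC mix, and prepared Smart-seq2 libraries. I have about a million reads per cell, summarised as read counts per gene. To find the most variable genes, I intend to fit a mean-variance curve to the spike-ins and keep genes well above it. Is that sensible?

Yes, go ahead. Such curves can mislead with droplet UMI counts, where spike-ins may be much noisier than endogenous genes and a depth-adjusted Poisson baseline can serve better, although findings vary and need checking locally. Your Smart-seq2 libraries have no UMIs. Each captured molecule yields an uneven number of reads, so technical variance really does exceed Poisson and has to be estimated.

1. Drop wells with few reads, few detected genes or an extreme ERCC share.
2. Calculate size factors separately for spike-ins and mouse genes, and normalise each set.
3. Fit CV² = a/μ + b to the adequately detected spike-ins, where μ is the mean normalised count and CV² is variance divided by μ².
4. Test for genes exceeding that curve by a worthwhile margin, controlling the false discovery rate.

Plot the fit to make sure the spike-ins follow it and span the expression range you care about. Check also that the leading genes do not simply track plate identity. Spike-ins miss differences in lysis, so confirm important candidates by staining.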